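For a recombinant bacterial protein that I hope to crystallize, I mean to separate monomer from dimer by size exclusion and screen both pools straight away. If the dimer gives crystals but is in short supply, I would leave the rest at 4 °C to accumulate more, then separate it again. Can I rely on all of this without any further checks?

Yes, separating and immediately screening both pools is workable as it stands. It covers cases like the bacterial protein whose initially minor dimer is reportedly the only form that crystallizes.

The ageing needs a test. By the same account, cold storage gives more dimer but hinders crystallization, and another column run might not restore it. Once a hit repeats, hold a little protein at 4 °C for three days, isolate its dimer and immediately set drops matching your fresh replicates in condition and concentration. Scale up if they do equally well, and purify anew if they do worse.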